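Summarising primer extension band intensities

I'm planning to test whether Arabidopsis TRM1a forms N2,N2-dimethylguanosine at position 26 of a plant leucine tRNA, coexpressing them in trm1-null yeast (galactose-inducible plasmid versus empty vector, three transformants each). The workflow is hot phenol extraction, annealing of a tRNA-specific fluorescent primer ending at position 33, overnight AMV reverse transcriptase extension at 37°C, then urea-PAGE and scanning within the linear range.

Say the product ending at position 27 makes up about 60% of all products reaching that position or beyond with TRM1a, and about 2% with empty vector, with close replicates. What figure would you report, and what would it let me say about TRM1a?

Let's start with what the band means. Reverse transcriptase travels from our primer toward the tRNA's 5′ end, and two methyl groups on N2 of G26 disrupt pairing, so it stalls after copying 27. We divide that band by everything reaching 27 or beyond, which is the right denominator: molecules stopping at later D-loop modifications still count as having passed 26.

Could structure or RNA breakage give us the same band? Either could, but the empty vector puts their combined contribution at about 2%. We'd need TRM1a to raise that thirtyfold, at exactly its expected target, without methylating it. That is implausible, and there is no yeast Trm1 to supply the activity.

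Next, can we equate stopping with modification? Only approximately. During an overnight extension, AMV may bypass some dimethylguanosine, and it largely reads through monomethylguanosine. Both put methylated molecules in our read-through pool. If, for illustration, a fifth of dimethylated templates were bypassed, the true level would be roughly 75%. That matters for an exact occupancy, but leaves our evidence for activity intact. It also means we shouldn't call the remaining 40% unmodified.

So we report about 60% termination at position 27 with TRM1a versus 2% with empty vector, an increase of about 58 percentage points, showing the three transformants for each. We can say that TRM1a modifies G26 of this plant leucine tRNA in yeast, giving the stop characteristic of N2,N2-dimethylguanosine, and needs no other plant protein to do so. That is good evidence for the activity we set out to test, with the figure labelled as percent RT stop under these expression conditions.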